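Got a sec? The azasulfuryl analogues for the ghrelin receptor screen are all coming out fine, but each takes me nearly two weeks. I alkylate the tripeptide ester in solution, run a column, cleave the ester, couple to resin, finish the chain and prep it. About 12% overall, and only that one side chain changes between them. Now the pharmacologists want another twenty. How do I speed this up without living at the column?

I'd move the alkylation onto the resin, so one batch of azasulfurylglycine tripeptide supplies all twenty. Protect its sulfonyl-bound hydrazide nitrogen first, or the activated fragment can break apart, attaching only its N-terminal residue.

- Make the tert-butyl ester with N-terminal Alloc, protect with Fmoc-OSu and sodium carbonate, then cleave with TFA.
- Couple with DIC/HOBt, cap, and remove Fmoc. Check by LC-MS, since the deletion also gives a negative Kaiser test.
- Remake a known analogue first, using 3 equivalents each of tetraethylammonium hydroxide and arylmethyl bromide in DMF for 18 hours. Check a test cleavage for dialkylation before repeating, and co-inject with authentic material to confirm the site.
- Split the resin into fritted syringes and alkylate in parallel. Remove Alloc, wash out palladium with sodium diethyldithiocarbamate, finish the chains, cleave, then prep each once.

Keep the solution route for stubborn halides. Ask what the screen needs, too, as a milligram or two should only take about 25 µmol each.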